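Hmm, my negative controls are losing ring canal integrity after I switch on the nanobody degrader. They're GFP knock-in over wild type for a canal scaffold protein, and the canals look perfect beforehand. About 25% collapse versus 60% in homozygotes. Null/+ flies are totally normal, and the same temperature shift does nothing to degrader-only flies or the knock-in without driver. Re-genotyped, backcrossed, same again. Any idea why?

Your heterozygotes are probably a real partial depletion. Null/+ flies build canals entirely from untagged protein, whereas GFP/+ flies build them from a mixture, and you then destroy part of the finished structure. Your controls already argue against temperature, background or general degrader toxicity. Some structures tolerate this kind of loss, so check that it explains the collapse in your canals.

There are three plausible mechanisms, likeliest first:

1. Tagged subunits are removed faster than untagged ones can replace them. If each attachment needs several intact subunits, losing one could break it. An extra untagged copy or gentler induction should reduce collapse.
2. Untagged protein is degraded along with its tagged partners. Extra untagged protein may help, but mixed complexes remain vulnerable.
3. Nanobody binding itself disrupts the scaffold. This would call for lower expression or moving the tag.

Start with a short time course in GFP/+ ovaries, imaging GFP and actin and blotting with an antibody against the native protein. Loss of only the tagged band favours the first explanation, while loss of both before collapse favours the second. Collapse with a nanobody lacking the degradation domain points to the third. If you have no antibody, induce before canals form, which should spare them if sudden removal is the problem.

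For the next run, use degrader-only and no-driver knock-in flies as your negatives, since neither loses any scaffold protein. Report heterozygotes as a partial-loss group against their own no-driver siblings, because using them as the baseline would understate the effect. Score matched stages by female, using phalloidin so that lost GFP isn't mistaken for collapse.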